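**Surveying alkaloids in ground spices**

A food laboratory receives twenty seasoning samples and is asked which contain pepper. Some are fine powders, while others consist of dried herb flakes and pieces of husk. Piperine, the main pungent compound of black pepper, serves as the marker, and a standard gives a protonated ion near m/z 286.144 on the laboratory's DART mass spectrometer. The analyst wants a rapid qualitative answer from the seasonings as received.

The most important choice is how the seasoning is held. On a spatula or mesh, powder can be swept into the inlet, where it may keep releasing piperine during later measurements. Picking out a large flake with forceps seems safer, but dry plant tissue can also char and crumble in the stream. Both forms should be enclosed in porous paper, which confines the solid while allowing desorbed molecules to reach the spectrometer.

With gloved hands, the analyst folds a 7 cm circle of qualitative cellulose filter paper (80 g/m²) into quarters and opens it as a cone. The apex receives 20 mg of powder or 10 mg of flakes. The cone is pressed shut in a holder, such as a printed frame with an open window, without adhesive or staples. With the source 3 cm from the inlet, the apex is placed on the central gas axis and the holder is kept out of the flow. A height stop makes this placement repeatable.

Spectra are collected for 30 seconds in positive mode with helium at 3 L/min. Starting values are 200 °C and a 350 V grid for powders, or 350 °C and 50 V for flakes. These are not established optima for spices. A seasoning known to contain pepper is therefore measured in triplicate, and height and temperature are adjusted until piperine consistently gives a signal-to-noise ratio above 3. Temperatures over 400 °C or exposures over a minute risk damaging the paper and its contents.

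An empty cone provides the blank at each setting, and ambient ions near m/z 114.091, 149.023 and 279.159 are common. After an intense sample, the analyst repeats the blank, examines the interface for specks and checks the paper for browning.

Containment often sacrifices some sensitivity, especially for minor ions. Measuring piperine content, or excluding a trace of pepper, requires extraction and LC-MS/MS.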